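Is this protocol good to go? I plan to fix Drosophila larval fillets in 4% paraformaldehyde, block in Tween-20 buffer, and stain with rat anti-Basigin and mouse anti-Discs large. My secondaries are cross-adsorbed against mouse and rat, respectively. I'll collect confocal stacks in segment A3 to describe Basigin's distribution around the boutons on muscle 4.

Best answer: People often worry about pairing rat and mouse primaries, but your cross-adsorbed secondaries take care of that.

Adding antibody to already fixed tissue raises another question, since a probe can recognize one population of a protein and be blind to the next. In pull-downs, an antibody sees α2δ1 with some partners and misses it with others, possibly because sugars intervene. Basigin has its own blind spot: fixed-first epidermis looks negative beside bright neuromuscular junctions, and needs 15 minutes of live labeling before fixation.

For that to hurt you, the epidermis would have to be your subject. Your boutons are neuromuscular junctions, where this antibody works well after fixation. Fix first, keep the Tween-20 that suits the rat antibody, and collect your stacks as planned.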